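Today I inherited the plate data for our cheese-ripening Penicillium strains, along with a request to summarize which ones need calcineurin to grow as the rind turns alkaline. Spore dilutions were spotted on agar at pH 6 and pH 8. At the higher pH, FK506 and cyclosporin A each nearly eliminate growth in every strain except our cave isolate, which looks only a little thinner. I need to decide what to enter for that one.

I'll enter "drug tolerant, dependence unresolved." Whatever these doses do in its relatives, neither the FKBP12 route nor the cyclophilin route necessarily silences calcineurin in this mold. My working prediction is that removing the gene will cost it more. I haven't seen that established for cheese molds, so I'll request two independent deletions per strain and compare them with their treated and untreated parents at both pH values. I also want biomass from shaken liquid cultures, since any advantage the cave mutants retain on agar could disappear there and leave me underestimating their need again.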